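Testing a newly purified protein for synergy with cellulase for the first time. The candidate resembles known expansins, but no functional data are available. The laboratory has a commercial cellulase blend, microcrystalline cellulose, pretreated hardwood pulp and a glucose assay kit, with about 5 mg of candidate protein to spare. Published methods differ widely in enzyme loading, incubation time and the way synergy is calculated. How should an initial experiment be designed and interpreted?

Start with low cellulase loading, where synergy shows best. On both substrates, run triplicate 0.5 ml reactions containing 1% solids in 50 mM acetate, pH 5, shaken at 40 °C. Choose a loading giving 5 to 15% conversion in 24 hours (try 1 FPU/g), and add β-glucosidase so that cellobiose is counted.

Compare substrate alone, candidate alone, cellulase alone, both together, and cellulase plus BSA matched to the candidate. Testing 2 and 10 mg candidate/g uses under 1 mg. Measure glucose at 6, 24 and 48 hours.

After blank subtraction, divide the combined yield by the sum of the individual yields. A repeatable ratio above 1 that also beats BSA supports synergy, whereas matching BSA suggests enzyme stabilisation or lignin blocking. If negative, try filter paper weakening, since genuine expansins often show little synergy.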